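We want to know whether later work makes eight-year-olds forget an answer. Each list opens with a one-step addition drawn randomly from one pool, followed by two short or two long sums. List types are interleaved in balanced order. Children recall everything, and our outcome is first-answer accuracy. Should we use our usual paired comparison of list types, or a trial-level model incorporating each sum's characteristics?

Since sums supply both your delay and your memory items, I checked whether one condition gets easier items. An incidental advantage can conceal a real deficit. In template-scaled dopamine transporter scans, for instance, a small head can inflate the binding score and hide disease.

The corresponding danger is that children recall long-sum answers worse at a given position, though their own sums add nothing to the delay. Lists with a fixed mix pair those answers with shorter waits, masking forgetting unless that cost is separated out.

But that requires the scored answers to come from sums of differing length. Yours all come from the same pool of one-step additions, and the long sums' own answers never enter your outcome. Use the paired comparison: calculate each child's first-answer accuracy for both list types, and analyse the differences.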